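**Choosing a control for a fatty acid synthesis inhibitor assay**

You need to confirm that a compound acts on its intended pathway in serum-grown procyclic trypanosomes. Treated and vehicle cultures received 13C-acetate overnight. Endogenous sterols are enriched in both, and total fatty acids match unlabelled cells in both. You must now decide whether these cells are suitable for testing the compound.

The usual response is to declare the pathway inactive, but that confuses enrichment with incorporation. The fatty acid pool is five to ten times larger than the sterol pool, so equal acetate input can remain hidden in natural 13C background.

Repeat both treatments with [1-14C]acetate. Extract and transesterify the lipids, then count the bands separated by thin-layer chromatography. Divide dpm by the medium's dpm per nmol of total acetate, normalise to time and cells, and judge inhibition from those rates. Dilution is likely but unconfirmed, and delipidated serum offers a check.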